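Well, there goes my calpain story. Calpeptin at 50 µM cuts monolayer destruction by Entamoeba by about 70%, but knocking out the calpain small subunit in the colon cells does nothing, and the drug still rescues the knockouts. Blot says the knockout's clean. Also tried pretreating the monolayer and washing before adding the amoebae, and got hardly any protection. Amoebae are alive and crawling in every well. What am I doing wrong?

Probably nothing. My bet is that calpeptin is inhibiting the amoeba's own cysteine proteases. It also hits papain-family enzymes, and Entamoeba uses these (notably EhCP1, EhCP2 and EhCP5) to destroy monolayers. Amoebae can keep crawling with them inhibited. Your washout fits too, although calpeptin is reversible, so the rescued knockout is your stronger evidence.

I would work in this order:

1. Test the enzymes directly. Assay amoebic lysate and conditioned medium with about 20 µM Z-Arg-Arg-AMC and 2 mM DTT, titrating calpeptin from 0.01 to 50 µM. Include 10 µM E-64 as the inhibition control. This takes an afternoon, and strong inhibition at or below protective doses supports the idea.

2. Pretreat each partner separately with an irreversible inhibitor. Give either the amoebae or the monolayer 50 to 100 µM E-64 for an hour, wash, and combine them, with continuous E-64 and vehicle alongside. Protection from treating only the amoebae puts the target in the parasite. Keep the assay to an hour or two, because they make fresh enzyme.

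3. Take live amoebae out of the experiment. Put their lysate on knockout monolayers in serum-free medium, since serum contains protease inhibitors. If calpeptin still prevents detachment, it does not need to affect motility or adherence to work.

4. Confirm genetically if you can, by silencing EhCP5 or overexpressing an endogenous cysteine protease inhibitor. Expect partial effects from single genes because the proteases overlap.

If treating the amoebae does nothing despite verified inhibition, host cathepsins B and L are next. Pretreat the monolayer with 20 µM E-64d, which enters cells, and follow any protection with knockouts.

Score detachment and death separately, including the floating cells, because calpeptin may keep cells attached without keeping them alive. Your knockout remains a useful result: calpains 1 and 2 are dispensable for monolayer destruction under these conditions.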